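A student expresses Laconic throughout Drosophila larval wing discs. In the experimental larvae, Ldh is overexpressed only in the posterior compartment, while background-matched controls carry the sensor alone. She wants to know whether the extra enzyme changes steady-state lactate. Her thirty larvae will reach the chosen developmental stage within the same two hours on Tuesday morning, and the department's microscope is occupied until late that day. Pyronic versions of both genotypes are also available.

**1. What is the usual approach, and where does it fall short?**

She would normally image living discs, which here means letting the larvae age or holding explants for hours. Either could alter lactate. The usual objection to fixing is that it destroys the readout, yet in adult fly mushroom bodies, Laconic and Pyronic retain relative resting differences through brief cold fixation. That evidence is limited and does not cover discs, so she should validate the approach before Tuesday.

**2. How should she validate and run the experiment?**

She should incubate fresh discs in 40 mM lactate or PBS alone and take both sets through the procedure below. A lower ratio with lactate shows that a response survives, and its size relative to the scatter guides the number of larvae. If no shift appears, fixed samples cannot support a negative conclusion, and she should arrange live imaging.

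The procedure is to dissect in PBS, keep the wait before fixation short and uniform, and immerse the tissue in ice-cold 4% paraformaldehyde for a single chosen time of 30 to 45 minutes. She then rinses, mounts everything in one medium, and images native sensor fluorescence, exciting near 458 nm and collecting donor and acceptor light. After linear unmixing of background, she computes R = YFP/CFP for the anterior and posterior compartments, with one value for each per larva. Any overnight storage should be dark, at 4°C, and checked with lactate controls stored alongside.

**3. What would make a difference believable?**

Posterior R should differ between genotypes, with a lower value indicating more lactate because binding decreases FRET. The unmanipulated anterior should change little, although lactate may spread near the boundary. Averaging the whole disc would weaken the contrast. An opposite shift in separate Pyronic larvae would argue against an artifact affecting the fluorophores that both sensors carry. Even then, she has learned only the direction of a steady-state change, and rates would need live recordings.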